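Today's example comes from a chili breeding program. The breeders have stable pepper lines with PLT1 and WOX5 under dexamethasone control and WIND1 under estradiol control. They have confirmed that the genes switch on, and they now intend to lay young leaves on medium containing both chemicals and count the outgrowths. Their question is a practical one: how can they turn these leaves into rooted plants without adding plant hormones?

Those outgrowths arise where induced cells begin embryo development, so counting them tells you only how many started. In tomato, dexamethasone throughout the medium starts masses, and they stall as globules. Local delivery starts fewer, but they can make plants, and it works in pepper too.

So soak an alginate bead in 10 µM dexamethasone and place it atop a leaf on dexamethasone-free medium. For pepper, co-induce WIND1 with 1 µM estradiol. Grow cotyledonary embryos onward without inducers. The evidence is descriptive, so check both delivery routes by counting rooted plants per leaf.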